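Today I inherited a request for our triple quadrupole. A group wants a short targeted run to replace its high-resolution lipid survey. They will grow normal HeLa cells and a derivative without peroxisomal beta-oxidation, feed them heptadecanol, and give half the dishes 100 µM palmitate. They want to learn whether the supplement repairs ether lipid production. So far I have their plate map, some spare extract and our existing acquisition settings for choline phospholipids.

Most people would start with the existing phosphatidylcholine (PC) transitions, since they are sensitive and already work. That would miss the answer. Palmitate leaves labeled ether PC unchanged in this kind of mutant even when ether phosphatidylethanolamine (PE) returns almost to normal. It also cuts ether PC labeling markedly in normal cells, so the gap could narrow without the mutant's PC improving at all. Adding PE and PC together would keep part of that distortion. This happens in the cells, and a different detector will not remove it.

I therefore need two separate readouts, with PE deciding the result.

1. I will request 24 hours with 40 µM heptadecanol, plus vehicle partners for every combination of genotype and supplement. AGPS-deficient cells would provide a near-zero control. FAR1 knockouts would not, because the label bypasses that enzyme.
2. I will set up transitions for PE(O-39:7) as the primary marker and PC(O-37:4) as the secondary one, with PE(14:0/14:0) and PC(14:0/14:0) as standards.
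3. I will verify that both markers are abundant and accumulate with labeling time. Other O-37:4, O-37:5, O-39:6 and O-39:7 products can serve as backups. Odd-chain diacyl species must be excluded, since they form without peroxisomes.
4. I will compute (marker area / class standard area) × standard amount / mg protein, then subtract the vehicle partner's value. That gives net incorporation in arbitrary units.
5. I will call rescue from the increase in the mutant's own PE marker, and show its level beside normal cells both with and without palmitate.

I should leave room for a few other ether PE species, which ought to follow the marker, and for palmitoyl diacyl PC. If that rises as other PCs fall, I will suspect altered PC composition, although the mechanism is unsettled. The class difference is documented only in HeLa at one dose and time, so both classes stay in the run for any future cell line or fatty acid.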